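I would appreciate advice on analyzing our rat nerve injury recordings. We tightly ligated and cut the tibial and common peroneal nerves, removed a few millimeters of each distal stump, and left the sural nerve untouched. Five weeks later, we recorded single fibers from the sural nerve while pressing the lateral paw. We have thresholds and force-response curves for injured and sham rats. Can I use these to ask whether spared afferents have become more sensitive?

Yes, the standard comparison suits your experiment. The identity of responding fibers becomes a concern after L5 spinal nerve ligation. There, cut axons can slip around the suture in an easily overlooked strand, reenter the sciatic nerve and reach the paw after three or four weeks. Later input cannot be called wholly spared until that route has been tested or cut.

Your operation is spared nerve injury, in which regrowth from the cut branches typically ends in a neuroma without reinnervating its targets. You also recorded directly from the branch you left intact. The five-week interval therefore gives you no reason to add L5 root recordings or a second transection.

Group the units by fiber class, using the same criteria for injured and sham animals. Compare thresholds and force-response curves within each class, accounting for multiple fibers coming from the same rat. Report effect sizes with confidence intervals. Lower thresholds or greater firing at matched forces would support sensitization of spared sural afferents, and you can describe it that way.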